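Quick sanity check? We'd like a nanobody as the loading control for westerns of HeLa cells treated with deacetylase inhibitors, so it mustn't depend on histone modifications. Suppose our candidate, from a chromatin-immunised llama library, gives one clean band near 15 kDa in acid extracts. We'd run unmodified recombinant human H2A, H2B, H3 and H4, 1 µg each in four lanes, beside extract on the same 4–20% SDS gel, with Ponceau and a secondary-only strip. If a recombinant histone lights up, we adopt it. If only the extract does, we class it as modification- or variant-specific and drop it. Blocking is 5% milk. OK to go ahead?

One microgram of histone is about 70 pmol, comparable to or more than the amount of each core histone in a typical lane of acid extract. Insufficient antigen is therefore an unlikely reason for a blank recombinant lane. Ponceau covers transfer, the secondary-only strip covers detection background, and milk is evidently acceptable if the extract gives a clean band.

The lanes differ in another way, though. The extract contains all four histones in roughly equal amounts, running between about 11 and 17 kDa. H2A and H2B differ by only a few hundred daltons and can overlap on a gradient gel, placing tens of picomoles of each on the same few square millimetres of membrane. As SDS washes away, some may refold together. Nanobodies often recognise folded surfaces, and one raised against chromatin could well bind the H2A–H2B dimer. It would then give one band in extract and nothing with any single histone, so your rule would discard a potentially excellent control as modification-specific.

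A positive lane has its own limit. It shows that binding needs no modification, but acetylation could still block it. Deacetylase inhibitors can shift much of the H4 pool, and substantial parts of the others, into acetylated forms. A nanobody against an unmodified tail could therefore light up the recombinant protein strongly yet lose signal in precisely the samples you want to normalise.

Go ahead with two additions to the gel. First, include a lane containing all four recombinant histones mixed at 1 µg each. A signal there counts as recognition of unmodified histones even if the single lanes are blank, whereas extract-only binding would justify dropping the candidate. Second, run untreated and strongly inhibitor-treated extracts at matched, nonsaturating loads. Adopt the nanobody if it binds a single or mixed recombinant lane and its signal relative to histone Ponceau staining holds steady with treatment, and drop it if that signal shifts.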